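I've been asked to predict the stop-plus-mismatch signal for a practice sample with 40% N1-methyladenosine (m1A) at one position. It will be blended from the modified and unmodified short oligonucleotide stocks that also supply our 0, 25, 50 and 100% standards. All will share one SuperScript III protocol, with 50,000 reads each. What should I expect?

Counting noise is the obvious worry, but at that depth it is small. More interesting is that I'm predicting from standards, which pulls the forecast towards their behaviour if the sample is a different kind of thing. That is how a gene vector dose set on ordinary cells overpromises in cells lacking its preferred receptor.

With m1A, sites with similar flanks can be detected very unequally, possibly through folding, so an oligonucleotide curve may understate methylation in native rRNA. That needs a change of template or conditions, though. My sample contains the very same molecules as the standards, treated identically, and such mixtures respond roughly linearly.

I'll use the curve as it stands, and expect a background-corrected signal about 0.4 times that of the fully modified standard.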